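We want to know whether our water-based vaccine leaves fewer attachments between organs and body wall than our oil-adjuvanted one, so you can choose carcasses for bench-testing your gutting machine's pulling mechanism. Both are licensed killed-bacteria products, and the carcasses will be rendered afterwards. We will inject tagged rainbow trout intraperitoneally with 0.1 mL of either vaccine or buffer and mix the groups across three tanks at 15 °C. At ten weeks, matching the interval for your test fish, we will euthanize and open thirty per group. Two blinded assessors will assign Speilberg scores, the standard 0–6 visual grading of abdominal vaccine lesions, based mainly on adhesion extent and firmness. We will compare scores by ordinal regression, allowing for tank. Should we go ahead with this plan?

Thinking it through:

Vaccine lesions develop and remodel over months. An oil depot keeps stimulating inflammation, while an aqueous product clears sooner, and early fibrin either dissolves or matures into fibrous attachments. The gap between vaccines could therefore depend on when the fish are opened. However, ten weeks at 15 °C is 1,050 degree-days, ample time for adhesions to form, and the interval matches that of the test fish. Any later regression has no bearing on the carcasses being chosen.

A visual grade also differs from a measurement of pulling force, and tissues soften after death. That would matter if the scores were meant to set the machine's load limits. The question here is only which vaccine leaves fewer attachments, and a scale based mainly on adhesion extent and firmness addresses that closely. Fibrous attachments do not form after death, and the buffer group shows the background from injection and normal anatomy.

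Visible oil residues or pigment might let an assessor guess the treatment and nudge a borderline grade. Yet attachments are physical structures that can be checked by lifting the viscera, and two assessors working to defined grades leave limited room for such guesses to create a difference large enough to affect carcass selection.

Fish sharing a tank experience the same water, feeding and social conditions, which can influence growth and inflammation. Because tagged fish from every group are mixed across all three tanks, those influences fall on each treatment, and the analysis allows for them. Killed bacteria cannot multiply and spread to tankmates, so mixing will not blur the groups. Thirty fish per group should resolve a difference of roughly three quarters of a standard deviation, which is adequate for a practical choice, and ordinal regression suits grades that are ordered but unevenly spaced.

None of these concerns is likely to distort the comparison, and there is good reason for confidence that the design answers the question asked. Go ahead as planned.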